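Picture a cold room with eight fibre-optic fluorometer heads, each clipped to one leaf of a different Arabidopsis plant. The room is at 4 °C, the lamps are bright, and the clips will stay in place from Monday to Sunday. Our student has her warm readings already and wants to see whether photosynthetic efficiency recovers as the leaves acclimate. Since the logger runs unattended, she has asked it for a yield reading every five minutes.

Every reading hits the same patch of leaf with a saturating pulse. The extra light is slight, but in chilled leaves, where repair is slow, such repetition can depress efficiency and hide the recovery she is looking for. She should set the logger to 60 minutes and limit any daytime darkening to about two minutes, since longer spells can also cause stress. The evidence for these limits is thin, so she should pulse some matched plants only before dawn. If the logged leaves show lower morning Fv/Fm, she must space her readings further apart.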